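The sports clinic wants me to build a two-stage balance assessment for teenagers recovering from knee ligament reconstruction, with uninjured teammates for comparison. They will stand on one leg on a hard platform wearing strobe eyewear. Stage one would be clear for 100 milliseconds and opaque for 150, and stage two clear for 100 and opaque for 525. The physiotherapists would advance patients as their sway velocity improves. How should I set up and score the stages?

The clear time is 100 milliseconds in both stages, which means that stage two flickers more slowly as well as hiding more. Working in seconds, opaque / (clear + opaque) gives 60% and 84% occlusion, while 1 / (clear + opaque) gives 4 Hz and 1.6 Hz. I will print both quantities on the assessment sheet, because no difference between stages can be assigned to occlusion alone.

I also can't assume that stage two is a promotion. In young adults on one leg on firm ground, a higher setting that follows a lower one can bring no extra sway. There is even thin evidence of a reversal in chronic ankle instability. Whether flicker, practice or something else is responsible remains open. Teenagers with repaired knees may behave differently, especially at our timings, but the risk matters: we could congratulate someone for passing a stage that was never harder.

So the main job is a trial run with our own patients and their teammates. Where the physiotherapist considers it safe, half of each group will begin with stage two. Everyone will also stand with eyes open and eyes closed. I will log touchdowns and retakes, because keeping only clean attempts may conceal the worst sway, and extra attempts bring practice and fatigue.

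For scoring, I will subtract eyes-open velocity from each stage's velocity, divide by eyes-open velocity, and multiply by 100. Stage goes into the model as a category, and I will test its interaction with injury group before combining the groups.

Should the opening stage be worse in either order, I will add familiarization and rerun. Should stage two otherwise be no harder, I can try gentler settings or dimming without flicker, both unproven remedies that would need the same check.

I will approve the progression only if velocity and failures show stage two to be reliably harder in both orders. Until then, the clinic should use one strobe setting and advance patients from firmer to softer foam.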